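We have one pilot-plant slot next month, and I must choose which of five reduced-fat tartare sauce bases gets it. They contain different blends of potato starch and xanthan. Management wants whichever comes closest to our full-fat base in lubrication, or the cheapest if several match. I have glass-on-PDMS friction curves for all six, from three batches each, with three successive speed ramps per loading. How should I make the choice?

Rank the candidates against your full-fat base separately for each ramp, keeping the first. At every speed, average matching ramp numbers across fresh loadings, then judge each gap against batch scatter, especially around the low-speed peak.

Successive ramps measure increasingly worked sauce, and starch-and-gum bases can lose friction faster than full-fat ones. Treating ramp 1 as disposable running-in could create a false tie and send a cheap but poor match to the plant.

Favor candidates that match both initially and after working, and let price decide among those.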